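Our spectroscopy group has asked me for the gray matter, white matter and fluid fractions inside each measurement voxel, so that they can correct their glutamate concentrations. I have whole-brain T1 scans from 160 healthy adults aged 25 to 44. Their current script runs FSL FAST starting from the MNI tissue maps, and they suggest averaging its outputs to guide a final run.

First I must resegment without any priors. Even as a starting point, MNI priors can bias FAST, and averaging those outputs would pass some of the bias into my fractions. I'll warp the prior-free partial volume maps to templates built for each ten-year age band and average each tissue. Then I'll register the matching priors to each person and rerun with `-A` (priors), `-a` (transform) and `-P`, which keeps them active in the final classification. Evidence is limited, so I'll check held-out scans against manual labels.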